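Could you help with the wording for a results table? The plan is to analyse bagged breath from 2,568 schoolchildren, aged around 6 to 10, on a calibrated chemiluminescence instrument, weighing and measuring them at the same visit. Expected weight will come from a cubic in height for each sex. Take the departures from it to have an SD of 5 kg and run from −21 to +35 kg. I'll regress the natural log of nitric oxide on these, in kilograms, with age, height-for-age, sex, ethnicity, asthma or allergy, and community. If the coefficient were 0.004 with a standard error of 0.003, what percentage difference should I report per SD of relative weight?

The coefficient is in log units per kilogram, so I need to multiply it by 5 kg and exponentiate. Before settling on that, I wonder whether a few extreme children could produce the slope, since the range reaches seven SDs above expected weight.

The total squared spread in relative weight is about 2,568 × 25, or 64,000 kg², somewhat less after adjustment. The child at +35 kg supplies 1,225 of that, about 2%, and the child at −21 kg supplies under 1%. If the heaviest child had nitric oxide a full log unit above prediction, the slope would move by roughly 35/64,000, or 0.0005, a sixth of the standard error. To generate the whole coefficient, I would need about ten children near +30 kg, all with more than double their predicted level. That is possible, but nothing here suggests it, and the estimate is only 1.3 standard errors from zero anyway. A spline would show any curvature, but I see no reason to abandon the single slope.

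I also wonder about losses in the bags. At tens of parts per billion, nitric oxide reacts with oxygen far too slowly to matter over a few hours, and any proportional wall loss shared across samples goes into the intercept. Your standard error implies a residual SD of roughly 0.75 log units, which is plausible for children's exhaled nitric oxide.

So I get 0.004 × 5 = 0.020, with 95% limits of −0.009 to 0.049, and would report 2.0% higher exhaled nitric oxide per SD (95% CI −0.9% to 5.1%; p ≈ 0.18). I would label the row "Adjusted percentage difference in geometric mean exhaled nitric oxide per 1 SD (5 kg) higher weight relative to that expected for height and sex", list the covariates in a footnote, and describe the result as showing no clear association.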